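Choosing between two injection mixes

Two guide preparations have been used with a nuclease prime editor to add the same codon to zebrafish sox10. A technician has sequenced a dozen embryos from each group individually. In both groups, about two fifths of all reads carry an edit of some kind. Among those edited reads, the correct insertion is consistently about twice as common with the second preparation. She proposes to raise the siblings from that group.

Ranking guides by the correct share of edited reads is customary, but it can mislead when total editing differs. In embryos, for example, an abasic spacer can improve that share by suppressing scaffold-containing alleles without adding exact ones. Here, however, both groups have the same edited fraction. Yield equals the edited fraction multiplied by the correct share of edits, so doubling that share really does double the exact insertions among all reads. The technician's reading is sound. She should raise the second group and check transmission by sequencing offspring as usual.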